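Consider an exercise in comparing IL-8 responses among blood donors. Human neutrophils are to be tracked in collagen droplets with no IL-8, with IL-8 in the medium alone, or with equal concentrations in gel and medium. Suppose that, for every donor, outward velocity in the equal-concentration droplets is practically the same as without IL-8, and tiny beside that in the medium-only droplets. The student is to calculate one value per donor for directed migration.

The calculation is an ordinary control subtraction. For each cell, take the final distance from the droplet center minus the initial distance, and divide by the time tracked. Use the same frame interval and analysis window throughout. Average these outward velocities within each droplet, and then within each condition and donor. The estimate of chemotaxis is the medium-only mean minus the equal-concentration mean.

This calculation needs more care when the control has an appreciable outward velocity of its own. Human neutrophils in collagen droplets can drift slightly outward with attractant in both compartments, and subtracting that drift could conceal a weak response. Whether it represents real chemotaxis or a bias unrelated to any gradient has not been settled.

In the present exercise, the drift is measured in the same cells and is negligible for every donor. That says nothing about its cause, but it means that removing it cannot change the conclusion. The student should therefore subtract the equal-concentration control as usual and report the donor values with their mean and spread.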